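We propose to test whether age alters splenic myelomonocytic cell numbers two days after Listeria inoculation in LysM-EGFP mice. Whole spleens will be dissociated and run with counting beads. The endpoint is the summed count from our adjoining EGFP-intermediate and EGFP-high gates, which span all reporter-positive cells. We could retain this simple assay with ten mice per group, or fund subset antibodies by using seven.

Differences in spleen size would complicate percentages, but your beads give absolute counts.

I did pause over brightness gates in infected animals, since a marker rule can confuse populations outside its original setting. Listeria serotyping by PCR similarly files some strains under the wrong serotype, although they are still correctly counted as Listeria. In established splenic infection, neutrophil and monocyte EGFP levels largely overlap, so your two gates won't represent separate cell types.

To mislead you, however, that overlap would need an endpoint that distinguishes them. Yours adds them together, and a cell crossing the internal boundary leaves the sum unchanged. Keep the simple assay with ten mice per group, and report total myelomonocytic cells as proposed.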